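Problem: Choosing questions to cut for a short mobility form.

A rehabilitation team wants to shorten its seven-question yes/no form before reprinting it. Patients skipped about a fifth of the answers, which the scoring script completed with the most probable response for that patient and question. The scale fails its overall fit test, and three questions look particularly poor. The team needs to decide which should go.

Remedy: Cut nothing yet. Most-probable entries are fixed functions of the other answers. That artificial regularity can fail a sound Rasch scale much of the time, even after refitting and even when skipping is purely random.

Restore the blanks, fit the observed answers by marginal maximum likelihood, and retest. Cross-check on fully answered forms. Some excess rejection can remain, so simulate from the fitted model, delete answers at your rate, and rerun the analysis. Remove a question for misfit only if it looks worse than those simulations explain.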